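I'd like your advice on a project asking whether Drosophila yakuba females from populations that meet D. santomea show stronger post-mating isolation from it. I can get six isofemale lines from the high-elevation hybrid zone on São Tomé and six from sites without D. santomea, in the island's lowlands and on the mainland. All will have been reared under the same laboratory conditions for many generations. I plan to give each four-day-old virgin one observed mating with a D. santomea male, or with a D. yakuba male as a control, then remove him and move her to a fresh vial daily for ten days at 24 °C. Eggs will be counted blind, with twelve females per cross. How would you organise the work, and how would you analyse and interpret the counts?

Let's draw twelve lines, each with two crosses of twelve females. That gives us 288 females and 2,880 daily vials, so we need blocks, each containing every line and both crosses. We should use the same male stocks throughout, with an independent D. yakuba stock so that no control is mated within its own line. We also record refusals, copulation duration and deaths.

What differs between our groups besides contact with D. santomea? Altitude does, and highland flies might lay fewer eggs at 24 °C. Common rearing removes environmental carryover, though not inherited differences. But each line has its own conspecific control, so a general fecundity difference largely cancels in the ratio. To mislead us, altitude would have to alter the response to D. santomea males specifically. That is possible but much less likely, and we can check whether the ratio simply tracks control fecundity. Comparing the island lowland lines with the mainland ones also helps expose an island effect.

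Do eggs measure isolation? Females can lay unfertilised eggs, so counts capture the stimulation and persistence of laying, and may understate a fertilisation failure. This limits the interpretation without undoing the comparison. Scoring hatch in a subset of vials would tell us how closely eggs track offspring.

I would go ahead with the design. For each line, we calculate isolation as one minus the ratio of mean heterospecific to mean conspecific egg totals. We then fit a negative binomial mixed model with origin, male species and their interaction, plus block and random effects for line and line by male species. The interaction is our test, and its replication is six lines against six. If hybrid-zone females show a larger proportional deficit, perhaps with laying tailing off earlier, we have stronger post-mating isolation in sympatry. That supports reinforcement, although one contact zone cannot prove the cause. Equally reduced laying with both kinds of male would indicate only lower fecundity.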